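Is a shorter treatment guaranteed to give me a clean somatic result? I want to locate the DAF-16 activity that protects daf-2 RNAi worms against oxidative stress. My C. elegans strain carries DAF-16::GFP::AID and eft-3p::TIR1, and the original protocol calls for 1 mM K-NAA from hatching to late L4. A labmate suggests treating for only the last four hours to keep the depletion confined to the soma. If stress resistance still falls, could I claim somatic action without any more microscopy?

No, it is not guaranteed. Your labmate is right to question the original protocol. With that target, driver and treatment, DAF-16 can disappear almost completely from the germ line as well as the soma, so lost resistance would not identify the tissue. Results do differ between labs, and a shorter exposure is only something to try. Four hours might spare germ cells, deplete them anyway, or leave too much somatic protein.

Image late L4 worms after the four-hour treatment, on the same RNAi food, and measure both germline and somatic GFP. Compare them with untreated worms and with tagged worms lacking TIR1, since the driver can cause partial depletion without auxin.

If germline DAF-16 is reduced or cannot be read, test sun-1p::TIR1 and intestinal ges-1p::TIR1 with matched exposures. Treatment with 1 mM K-NAA from hatching works for DAF-16. Confirm germline loss with the former and sparing with the latter.

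Adopt the short protocol and claim somatic action only if it lowers resistance, depletes the soma and measurably preserves the germline signal.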